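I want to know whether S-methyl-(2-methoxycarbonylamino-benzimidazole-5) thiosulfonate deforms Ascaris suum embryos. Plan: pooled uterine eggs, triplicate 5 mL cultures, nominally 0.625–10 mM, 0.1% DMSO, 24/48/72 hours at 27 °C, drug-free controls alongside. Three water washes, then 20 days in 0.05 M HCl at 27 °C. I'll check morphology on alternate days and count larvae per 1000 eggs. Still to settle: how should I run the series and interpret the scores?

Ascaris eggs have a chitinous shell and an inner lipid layer that let them develop even in dilute acid. Benzimidazole carbamates that get through bind tubulin and disturb cleavage, so damage may appear well after washing. Could the DMSO deform embryos too? At 0.1%, roughly 14 mM, it is well tolerated by far more delicate cells, and three days should not harm these eggs. Give the controls the same amount and the same washes.

Run all five twofold concentrations at each exposure time, with a control for each time. Add the compound as an evenly mixed suspension where it will not dissolve, and report doses as nominal. Keep the cultures aerated, code them, and score eggs as uncleaved, normally cleaving, abnormal or larvated. Count 1000 per culture on day 20, treating each culture as one replicate.

Unequal blastomeres or misshapen embryos above the control frequency, especially if they rise with dose or time, mean that the compound deforms embryos. Fewer larvae with otherwise normal stages indicate delay or arrest.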